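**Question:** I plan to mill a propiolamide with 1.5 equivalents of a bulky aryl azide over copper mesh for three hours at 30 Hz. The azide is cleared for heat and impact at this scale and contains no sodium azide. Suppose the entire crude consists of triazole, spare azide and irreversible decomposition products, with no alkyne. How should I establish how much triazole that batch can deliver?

**Best answer:** Most readers will worry about grinding an azide with copper, but your stability clearance and the absence of sodium azide address that.

What caught my eye was judging a potentially slow system at a single time, which can make unfinished work look like inability. Brain slices from aged rats, for instance, seem poor at weakening their synapses a few hours after cutting, yet largely catch up later. Bulky pairs on mesh can likewise give little in three additive-free hours and far more with sodium ascorbate and six to eight hours.

However, that error requires starting material still waiting to react. Your limiting reagent would be gone, so neither extra milling nor a reductant could make more triazole in that batch.

Work it up normally. Rinse the jar out with dichloromethane, wash with 1 M HCl, water and brine, then chromatograph, weigh the product and calculate the yield from the alkyne charged.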